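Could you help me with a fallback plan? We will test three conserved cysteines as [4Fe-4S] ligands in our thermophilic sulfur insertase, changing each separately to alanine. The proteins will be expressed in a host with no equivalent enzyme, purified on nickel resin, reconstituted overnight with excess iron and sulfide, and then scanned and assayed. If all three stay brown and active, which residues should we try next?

Contamination by the host's own version would be most people's first thought, but your host has none.

I would look instead at the expectation that a single change will silence something so generously supplied. When several contacts share a task, the survivors can often manage, given plenty of material. Fluorescent splicing reporters can stay lit after losing a supposedly essential splice-site base, probably because good neighbouring bases and abundant plasmid compensate.

Your two remaining cysteines and the excess iron and sulfide probably allow something comparable. A reconstituted single variant can look almost normal and keep about two-thirds of its activity, so you could end up abandoning three real ligands.

Stay with those residues. Scan fresh preparations immediately after purification, matching their air exposure, because reconstitution hides the defect. If your enzyme behaves this way, A410/A280 may be roughly half the wild-type value. Then reconstitute identically, desalt and scan again. Also make all three doubles and the triple, confirm that they fold, and assay equal amounts. True ligands should give progressive losses, with the triple as your candidate cluster-free control.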